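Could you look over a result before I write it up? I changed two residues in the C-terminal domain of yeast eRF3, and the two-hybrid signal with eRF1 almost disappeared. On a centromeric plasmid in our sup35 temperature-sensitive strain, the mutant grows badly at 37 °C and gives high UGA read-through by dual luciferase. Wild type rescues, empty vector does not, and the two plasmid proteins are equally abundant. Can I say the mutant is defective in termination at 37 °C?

What catches my eye is that your weak binder shares the cell with chromosomal eRF3. That protein may survive heating and keep hold of eRF1. Your wild type could win that contest while your mutant loses, even if it would terminate adequately alone. None of your controls excludes this, so the claim is premature even with "at 37 °C" attached. Nor does the two-hybrid result settle it, as variants without a detectable signal can support good growth.

I would proceed as follows.

1. Above all, remove the resident eRF3. Use a doxycycline-repressible chromosomal SUP35 promoter, or shuffle your plasmids into a deletion strain. Show that it is gone with a blot that separates the products by size or tag.
2. Keep the constructs identical between hosts. Ideally, add a partly defective mutant with normal eRF1 binding, which should behave alike in both.
3. Score growth in the new host at 30 °C and 37 °C. Recovery at 30 °C alone could just mean your mutant is heat sensitive.
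4. Repeat the luciferase assay there, since your present readings share the possible bias. Percent read-through is 100 × (firefly/Renilla for UGA)/(firefly/Renilla for the sense control).
5. Set the two hosts side by side at 37 °C. Improvement confined to the weak binder suggests competition, which you can test by expressing the temperature-sensitive protein again. Any remaining defect is the mutant's.

Carry along any mutants that rescued well, too. When a protein assembles with itself, the resident copy can disguise a real defect.

The evidence for competition is limited and qualitative, and other labs' results are mixed, so measure the effect for your mutant. Until then, write that it complements poorly in the temperature-sensitive background and that competition for eRF1 may contribute.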